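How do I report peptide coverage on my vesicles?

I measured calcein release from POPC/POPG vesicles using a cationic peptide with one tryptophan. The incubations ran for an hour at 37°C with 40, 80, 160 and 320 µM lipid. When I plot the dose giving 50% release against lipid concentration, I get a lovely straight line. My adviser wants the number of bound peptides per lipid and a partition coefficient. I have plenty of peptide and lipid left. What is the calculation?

Best answer: The usual calculation fits P = x(L + W/K), but it gives only apparent values, however straight the line. Here P is total peptide, L is lipid, x is bound peptide per lipid, K is the mole-fraction partition coefficient and W is 55.3 M. Leakage can put K severalfold above the fluorescence value, possibly because efflux involves steps beyond binding. That can make a mostly free peptide look mostly bound. The evidence is narrow, so measure the gap yourself instead of applying a correction.

Repeat your incubations with dye-free vesicles, matching concentrations, buffer, temperature and time. Excite at 280 nm, record full emission spectra while stirring, and subtract vesicle blanks. Fit a known concentration of peptide in buffer with one log-normal band. Fit each sample with that band, its position and width fixed, plus a freely varying bound band, which should come out blue-shifted.

Free peptide F is the reference concentration times the sample-to-reference ratio of free-band amplitudes. Then x = (P − F)/L and K = xW/F. Report these for each condition and interpolate, because K can rise and fall with either concentration.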